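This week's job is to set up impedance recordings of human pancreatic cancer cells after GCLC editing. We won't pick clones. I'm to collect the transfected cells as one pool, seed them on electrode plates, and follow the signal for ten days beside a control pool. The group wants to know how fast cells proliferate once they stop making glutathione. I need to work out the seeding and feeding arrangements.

Most GCLC-null pancreatic cancer cells die within three to four days in unsupplemented culture. In a pool, that leaves cells with working GCLC to take over, so my late trace could describe the wrong population. Vitamin E won't hold the knockouts there, because their death is partly caspase-dependent, with no detectable ferroptosis.

I'll collect the cells 24 hours after transfection into DMEM with 7.5% FBS, 3 mM freshly dissolved reduced glutathione and 100 µM β-mercaptoethanol. That largely prevents the death. Knockouts still grow more slowly, so I'll blot and sequence the pool at both ends of the recording.

Since results differ between labs, I also want a side plate comparing no supplement, the full mixture and 10 µM vitamin E alone, read by propidium iodide after 72–96 hours. An xCT knockout will tell me the vitamin works. Rescue of my pool would mean confirming peroxidation with BODIPY C11 and adding ferroptosis protection. I expect none, and I'll feed both recorded pools glutathione plus β-mercaptoethanol for all ten days.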